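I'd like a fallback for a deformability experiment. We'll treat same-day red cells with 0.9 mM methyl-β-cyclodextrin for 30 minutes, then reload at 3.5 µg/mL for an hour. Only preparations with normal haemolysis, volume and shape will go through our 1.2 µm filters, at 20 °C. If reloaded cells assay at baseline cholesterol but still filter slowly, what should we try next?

Gross damage from cyclodextrin is the usual suspect, but your haemolysis, volume and shape criteria already screen for it.

That leaves your reliance on an intermediate result to show that the treatment has been undone. Intermediate results give false comfort when the fault lies further along. B cells, for example, can switch on an early signal in response to a cytokine and never mount the next day's response. Baseline cholesterol is your early signal, and believing it would make a partial reversal look like evidence against cholesterol's involvement.

With this regimen, content recovers fully, but the cholesterol-rich domains on the rim don't, and neither does filterability. Before raising the dose and risking overshoot, label live untreated, depleted and reloaded cells with 0.55 µM mCherry-D4, which binds cholesterol, for 25 minutes at 20 °C. Count rim and central domains on confocal images, since overall brightness won't tell you. Then judge any new regimen on content, domain number and position together.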